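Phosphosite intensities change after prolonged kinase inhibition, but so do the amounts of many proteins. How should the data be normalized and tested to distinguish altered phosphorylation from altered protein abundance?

Measure the total proteome from the same samples, and test whether each site changes more or less than its parent protein. Save about 5% of each digest before enrichment, or of the pooled sample for TMT, and aim for at least four biological replicates with time-matched vehicle controls.

Log2-transform and normalize the two datasets separately. Median centering usually suits the proteome, but can erase a widespread fall in phosphorylation. For TMT pooled before enrichment, apply the proteome's channel loading factors to the phosphopeptides. For label-free work, phosphopeptide standards added before enrichment provide an independent reference.

I would use MSstatsPTM, which subtracts the protein log fold change from the site log fold change and carries both uncertainties into the test. With well-matched samples and few missing values, you can instead subtract protein from site intensity within each sample and test those log ratios in limma, including batch. Control the false discovery rate at 5%. A significant site alongside a nonsignificant protein is not itself evidence that they differ.

Use confidently localized sites, estimate proteins from unmodified peptides, and avoid imputing before taking ratios. Report sites without protein measurements separately as unadjusted. Plotting site change against protein change is a useful check, since abundance-driven sites follow the diagonal. Adjusted changes can still be indirect, so add a 30 to 60 minute treatment if you want candidate substrates.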